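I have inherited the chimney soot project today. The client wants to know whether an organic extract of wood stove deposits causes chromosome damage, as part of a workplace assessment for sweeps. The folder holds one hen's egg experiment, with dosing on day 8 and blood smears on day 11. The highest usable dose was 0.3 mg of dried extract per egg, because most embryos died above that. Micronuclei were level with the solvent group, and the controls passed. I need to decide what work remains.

My worry is that 0.3 mg ceiling. With lethality below 1 mg/egg, flat counts could just mean that no survivor received enough to respond. Soot can contain benzo[a]pyrene, which behaves exactly like that on day 8. I cannot call this negative yet.

Could I build up the dose over three consecutive days? Possibly, but a larger cumulative dose is not known to reveal more genotoxins. One application on day 9 is the better choice, since tolerance may then be twice to ten times as high.

That only helps if I actually give more. My first job is therefore another range-finder, on day 9, reaching past 3 mg/egg if the extract stays dissolved. The highest dose with at least 40% viability will head a series of three or more. I will include solvent and positive controls, set up to 18 eggs at toxic levels, and bleed on day 11 as before, counting 1,000 erythrocytes in each of six survivors per group.

This approach rests on only a few compounds, and mine is a mixture. I will check whether tolerance really rises and repeat any positive finding.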